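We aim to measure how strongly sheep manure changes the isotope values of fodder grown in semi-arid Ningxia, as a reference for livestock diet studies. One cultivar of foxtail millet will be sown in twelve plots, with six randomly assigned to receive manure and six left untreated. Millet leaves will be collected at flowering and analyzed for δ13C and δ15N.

Plant type can confound a manuring signal when animal groups eat different amounts of C4 forage. Wild C4 annuals in this region average around 2‰ higher in leaf δ15N than biennial and perennial C3 herbs, a figure that varies between labs and needs local checking before such animals are compared. Here, every sample comes from one crop species, so no difference in C3 and C4 proportions can arise between treatments. We will therefore apply no correction, and will report the manured-minus-untreated difference in mean δ15N, with its confidence interval and plots as replicates, as the manuring effect.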